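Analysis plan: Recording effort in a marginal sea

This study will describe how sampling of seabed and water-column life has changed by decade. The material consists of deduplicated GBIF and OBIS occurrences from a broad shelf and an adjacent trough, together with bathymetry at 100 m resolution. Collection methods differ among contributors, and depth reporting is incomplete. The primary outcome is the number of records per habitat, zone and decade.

Two depth checks will be applied and reported independently, because their costs can differ a hundredfold. Deletion by pixel alone could eliminate approximately half of the records with depths, predominantly on the shelf, and leave a benthic share near 5%, potentially understating seabed effort.

The contour check will exclude records that exceed 500 m but originate in the zone shallower than 500 m. Anticipated losses are under 1%. Records lacking depth will be zoned by position, flagged and used for coverage.

The pixel check will use d = sampling depth − seafloor depth, positive downward, with tolerance t derived from reported accuracy. Classes will be planktonic (d < −t), benthic (|d| ≤ t) and below the seafloor (d > t). The last will be retained outside the habitat totals, and unmatched coastal records will be listed separately.

Because findings elsewhere are inconsistent, a random pilot sample will establish local rates. Diagnostics will include alternative tolerances, the placement of known benthic taxa, and maps and tables of flags by source, station, decade and zone.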